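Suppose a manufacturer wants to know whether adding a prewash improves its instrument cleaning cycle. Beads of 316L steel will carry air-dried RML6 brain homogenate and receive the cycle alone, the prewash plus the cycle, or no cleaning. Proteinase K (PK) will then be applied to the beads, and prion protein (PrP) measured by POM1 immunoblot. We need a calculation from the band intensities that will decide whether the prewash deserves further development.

The enzyme meets the protein while it is still dried onto steel, and that determines which bands belong in the calculation.

Write the signal after digestion as S = N + U + C, where N is leftover normal PrP, U is unshifted resistant PrP, and C is the core, roughly 6–8 kDa smaller. In a complete suspension digest, C is the quantity to measure. On these beads, resistant PrP survives as U, weaker than the starting bands but level with them. Measuring C alone would miss the contamination and leave you comparing background with background.

Since N and U run together, position cannot separate them. We need independent evidence that N is negligible, and uninfected beads supply it. This approach discriminates infected from uninfected beads, though it has yet to be formally weighed against the shift rule. The steps follow.

1. For each cleaning condition, prepare infected and uninfected beads identically, under prion containment.
2. Digest with 20 µL of phosphate-buffered saline containing 25 µg/mL PK for 30 minutes at 37°C and 1,100 rpm. Blot alongside undigested beads and both free homogenates, with and without PK.
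3. Confirm that uncleaned uninfected beads start with a strong signal, that all uninfected beads are blank after PK, and that free infected homogenate shifts. If either digestion control fails, adjust and repeat. Otherwise take N as negligible, so S = U + C.
4. Confirm that uncleaned infected beads retain signal. If they do not, check coating and recovery.
5. Measure background-corrected S across both shifted and unshifted positions, using equal bead numbers and exposures in the linear range.
6. For each treatment, calculate the fraction of signal remaining, F = S(cleaned) / S(uncleaned).

F describes blot signal. With the detection limit unknown, a blank cannot be read as zero infectivity, and two blank treatments cannot be ranked. Advance the prewash to infectivity testing if it reproducibly lowers F with the unshifted bands included.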